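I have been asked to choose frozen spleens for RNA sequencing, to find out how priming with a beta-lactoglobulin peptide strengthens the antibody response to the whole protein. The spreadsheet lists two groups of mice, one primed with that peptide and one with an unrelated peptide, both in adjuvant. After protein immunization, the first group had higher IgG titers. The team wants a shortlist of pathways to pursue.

Before explaining a rise, I need to know there was one. Unrelated peptides can reduce subsequent titers roughly threefold despite lacking homology or early immunogenicity. Evidence on how often is scant, but I could end up sequencing the control's effect.

I'll request a repeat with both peptides and a concurrent adjuvant-only group, then compare log10 titers using Tukey intervals. If the test group exceeds both, I'll study enhancement. If it matches adjuvant alone and the control sits lower, the subject becomes suppression. Until that is clear, I can report only a difference.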